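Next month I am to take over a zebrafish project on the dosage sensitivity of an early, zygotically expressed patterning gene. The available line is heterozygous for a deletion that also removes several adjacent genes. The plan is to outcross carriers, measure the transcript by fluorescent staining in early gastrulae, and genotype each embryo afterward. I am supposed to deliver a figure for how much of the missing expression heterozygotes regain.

The plan does not say which sex the carriers should be, and I should not leave that to whichever fish spawn. In early Drosophila embryos, a balanced multigene deficiency gives a snail ratio some 0.25 higher from mothers than from fathers. That need not carry over to fish, but a change of that size would move my recovery figure by about half its range, so it is worth a few more tanks.

I will pair carrier males with wild-type females, carrier females with wild-type males, and wild types with each other. All the wild-type females will come from one strain. I will keep track of each clutch, match stages, and stain everything in the same run. Genotyping will give me two-copy siblings as well, which will show whether expression changes without the deletion being inherited.

For each direction, R is the heterozygote mean divided by the two-copy control mean, and the fraction regained is 2R − 1. If the directions agree, either will do. If not, I will hand over both, mark the carrier-father figure as my starting estimate, and request a single-gene deletion before we build a conclusion on it.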